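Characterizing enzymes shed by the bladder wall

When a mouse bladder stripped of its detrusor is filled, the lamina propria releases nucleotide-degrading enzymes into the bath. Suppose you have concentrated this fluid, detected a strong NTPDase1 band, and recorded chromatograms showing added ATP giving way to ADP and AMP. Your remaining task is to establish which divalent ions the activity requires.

Give ATP and ADP their own reactions. Supply each as its etheno derivative at 2 µM, and follow its loss for an hour with both ions, calcium alone, magnesium plus 5 mM EGTA, and EGTA alone.

Since NTPDase1 uses either ion, you might predict mild slowing without calcium. In this mixture, however, magnesium plus EGTA can hasten ATP hydrolysis and stop ADP hydrolysis, leaving ADP to pile up. Starting only from ATP hides the block, because AMP may still form directly. Laboratories do not all agree, so confirm both responses in your preparation.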